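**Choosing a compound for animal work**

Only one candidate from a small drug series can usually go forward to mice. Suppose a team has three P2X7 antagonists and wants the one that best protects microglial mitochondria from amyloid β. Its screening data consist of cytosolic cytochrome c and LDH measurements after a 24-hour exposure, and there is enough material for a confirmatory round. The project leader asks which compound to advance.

The choice depends on ranking release correctly. Microglia appear to use P2X7 to load released cytochrome c into microvesicles. An effective antagonist might therefore reduce release while trapping more of the released protein in the cytosol. Choosing the lowest cytosolic signal could discard the best compound.

In the confirmatory round, run each antagonist and the vehicle both with and without amyloid β. Divide mitochondrial cytochrome c by an unaffected marker, such as COX IV, to give m. For each pair, calculate L = 100 × (1 − m_with amyloid/m_without amyloid). Protection is L for vehicle minus L for the compound, reported with a confidence interval across independent experiments.

Because the export mechanism is not firmly established, examine the medium too, even when LDH is low. Recover floating cells at 800 × g, collect vesicles at 10,000 × g, and blot their cytochrome c. At equal cell equivalents, cytosolic and vesicular gains should match mitochondrial loss. If they fall short, assay the remaining medium and interpret L as net depletion.

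Other properties being equal, advance the compound that most reduces L.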